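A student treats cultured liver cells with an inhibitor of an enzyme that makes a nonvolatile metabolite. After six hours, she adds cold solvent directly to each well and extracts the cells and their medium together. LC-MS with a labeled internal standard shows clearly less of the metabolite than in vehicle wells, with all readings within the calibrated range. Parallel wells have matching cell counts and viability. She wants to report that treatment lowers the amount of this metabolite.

**1. When can a lower reading conceal a released signal?**

This can happen when cells are separated from their medium before extraction. Export lowers the cellular level, while dilution can keep the released compound below the peak-picking threshold. Someone seeking metabolites that mimic a drug should then retain decreases, inspect raw medium traces and rank against an inactive related drug.

**2. Could export explain her result?**

It could not, because she extracted cells and medium together. Moving a molecule across the cell membrane leaves it in the same sample. Her readings are also quantifiable, so no missing peak needs recovering. The ordinary interpretation holds, and a separate search of the medium is unnecessary.

**3. How should she finish the analysis?**

She should divide each analyte area by its internal standard area, convert that ratio to an amount using the calibration curve, and compare groups across independent cultures. She can then report the treated-to-vehicle ratio with a confidence interval as a net decrease. Reduced synthesis fits the inhibitor's action, although abundance alone does not measure synthesis rate.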